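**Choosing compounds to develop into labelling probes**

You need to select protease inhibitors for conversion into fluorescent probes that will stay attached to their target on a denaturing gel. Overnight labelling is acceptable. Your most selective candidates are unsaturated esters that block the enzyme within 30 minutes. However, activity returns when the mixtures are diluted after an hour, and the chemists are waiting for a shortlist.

The usual response is to discard these esters as reversible. That may waste usable probes, because mild electrophiles can inhibit hours before they bond permanently. Retest with parallel 1-hour and 12-hour preincubations, provided enzyme and compound last that long. Dilute 100-fold into substrate and calculate recovery as the final rate divided by that of an identically aged vehicle control. Shortlist esters whose recovery drops towards zero, set aside those with high, stable recovery, and give intermediate cases longer. Tight reversible binding can also suppress recovery, so confirm a stable adduct by mass spectrometry before commissioning synthesis.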